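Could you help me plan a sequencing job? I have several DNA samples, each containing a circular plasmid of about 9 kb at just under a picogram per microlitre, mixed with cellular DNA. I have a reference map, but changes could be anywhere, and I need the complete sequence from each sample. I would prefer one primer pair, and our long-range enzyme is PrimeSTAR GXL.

Order primers that face inward across about 130 bp of unique sequence without overlapping. A conventional outward pair would mask its own binding sites. Although the short amplicon seems bound to monopolise the reaction, GXL also delivers the full circle plus 130 bp, only slightly less efficiently than outward primers. Isolate the larger band, sequence it and merge its repeated ends. Read each binding site from its internal copy, using reads reaching beyond the primer's 5′ end. Short products might carry oligo sequence into those copies, so verify mixed calls with another assay.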